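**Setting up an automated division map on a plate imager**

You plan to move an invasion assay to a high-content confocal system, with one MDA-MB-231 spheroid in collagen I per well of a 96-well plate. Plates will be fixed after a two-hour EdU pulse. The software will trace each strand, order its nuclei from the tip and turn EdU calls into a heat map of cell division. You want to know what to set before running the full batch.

**Likely fault:** The heat map can put division at the wrong end even when every nucleus is called correctly. These cells mostly replicate their DNA toward the rear, travel tipward during G2 and divide most often in the lead position. Imaging more wells only makes the map of synthesis more precise.

**Check:** The pattern is not the same in all labs, so test it on pilot plates from independent preparations.

1. After EdU detection, stain for phospho-histone H3 and image it in a separate channel.
2. Export both calls for the first eight nuclei of each strand, grouping the fifth through eighth.
3. Acquire enough wells to capture the rare mitoses at each position.
4. Calculate the positive fraction for each marker, and divide the mitotic fraction by the EdU fraction at each position.

**Remedy:** If the two profiles have the same shape, keep EdU as the proxy. If the ratio increases toward the tip, generate the division map from the phospho-histone H3 channel and retitle the EdU output "DNA synthesis."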